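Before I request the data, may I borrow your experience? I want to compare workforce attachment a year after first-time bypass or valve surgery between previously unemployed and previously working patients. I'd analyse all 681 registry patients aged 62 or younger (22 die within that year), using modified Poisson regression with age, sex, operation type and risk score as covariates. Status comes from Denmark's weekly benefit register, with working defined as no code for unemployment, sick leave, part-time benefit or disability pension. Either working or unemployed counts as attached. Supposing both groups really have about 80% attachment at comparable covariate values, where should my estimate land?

The register responds to benefit payments, so working is inferred from the absence of certain codes. Anyone lacking those codes for another reason gives the same signal as an employee. A patient who never returned to work would normally appear under sick leave or disability pension and be correctly classed as unattached, or under unemployment and count as attached by design.

Death is the obvious exception, because benefits stop and a deceased patient could be scored as working. However, 22 of 681 is only 3.2%. If deaths are similarly distributed, miscoding raises both groups from 80% to about 83% and leaves the ratio at 1. Even with mortality of roughly 6% among the unemployed and 3% among the working, it would give 86% against 83%, a ratio of about 1.04. A substantial distortion would require deaths to be heavily concentrated in a small unemployed group, beyond what age and risk score explain. Nothing given suggests that, and coding deaths as unattached removes the false signal.

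Voluntary early retirement or living on a partner's income could also resemble work under this definition. Shifting the ratio by 10% would take an excess of about eight percentage points of such misclassification in one group. That is unlikely when retirement affects only the oldest patients and age is adjusted for, although retirement and emigration codes are worth including in the request. Counting unemployment as attachment also means that continued joblessness does not itself lower the outcome in the previously unemployed.

The adjusted relative risk should therefore land near 1.0, since 0.80 divided by 0.80 is 1 and modified Poisson regression estimates that ratio directly. If about 100 patients were previously unemployed, a rough 95% interval would be 0.90 to 1.11. This would indicate similar workforce attachment, which need not mean similar rates of actual employment.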